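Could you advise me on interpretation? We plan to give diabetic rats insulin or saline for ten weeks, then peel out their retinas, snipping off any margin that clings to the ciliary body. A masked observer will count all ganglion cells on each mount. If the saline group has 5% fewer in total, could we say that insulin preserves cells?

Your total omits whatever clings, and material that stays behind makes a yield read low, unequally so if groups cling differently. Biofilm assays suffer this way: treated films can retain more stain during ethanol extraction, so the liquid understates how much they bound.

Your snipped margin is the unextracted stain. If saline retinas lose more of it, their totals will fall with no cell death, and insulin will get undeserved credit. Dividing by mount area won't rescue you, because losing the cell-poor periphery inflates density.

Compare density within one anatomical region that survives in every animal. Mark the superior pole, close relief cuts computationally, register the outlines at the optic disc and count inside their overlap. A deficit there would support protection within that region.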